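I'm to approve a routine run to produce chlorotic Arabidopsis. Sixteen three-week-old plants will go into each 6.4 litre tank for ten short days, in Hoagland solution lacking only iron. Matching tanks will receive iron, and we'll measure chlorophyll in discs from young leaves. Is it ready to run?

Sixteen to a tank makes me pause, because splitting a fixed total many ways can weaken each response. Peptides pooled at a fixed total in one assay well give less antibody signal than the best alone, probably because each is spread too thinly. Crowded Arabidopsis stays greener without iron, probably because each plant gets less of the manganese and zinc that enter through its iron-uptake system and worsen yellowing.

That requires a small share per plant, though. Here, 6,400 ml divided by sixteen is 400 ml, the same as a lone plant in a 400 ml pot, which yellows strongly. With only iron omitted, both metals are at full strength. I'll approve the run as written.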